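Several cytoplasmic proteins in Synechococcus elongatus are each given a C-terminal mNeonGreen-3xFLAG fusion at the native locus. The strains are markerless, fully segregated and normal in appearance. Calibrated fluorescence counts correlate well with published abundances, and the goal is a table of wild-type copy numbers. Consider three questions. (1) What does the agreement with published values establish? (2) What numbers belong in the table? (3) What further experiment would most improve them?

(1) Every count comes from a tagged strain, and the only check is a correlation. If all the proteins fell by the same proportion, that correlation would be unchanged. It therefore supports the broad ranking while leaving the absolute scale untested.

(2) Enter about twice each count, marked as an estimate. In this organism, proteins carrying this tag should be expected at roughly half their normal level, even with their regulatory sequences intact. The formula is wild-type copies = tagged copies / r, with the tagged-to-wild-type ratio r set to 0.5. Symmetric error bars around the raw count would miss the likely direction of the error. Evidence for the default is sparse, so allow wide uncertainty, including no loss.

(3) Determine r by mass spectrometry of whole-cell lysates, using about four matched cultures each of tagged and wild-type cells. Compare shared native peptides after normalizing to the bulk proteome. Do this for several unrelated proteins, and adopt a common factor only if their ratios agree.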